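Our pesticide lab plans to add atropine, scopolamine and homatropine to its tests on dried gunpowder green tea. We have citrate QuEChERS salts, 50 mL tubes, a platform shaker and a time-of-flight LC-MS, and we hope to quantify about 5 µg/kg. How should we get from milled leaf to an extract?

Your pesticide routine presumably wets dry samples and later discards the aqueous phase. Whenever the part sacrificed is rich in the target, the part saved understates it. A crab's hormone-storing organ, for instance, can seem nearly empty if a few small, hormone-rich regions tear off during dissection.

Your alkaloids are charged at citrate pH, so the water probably carries them off much as that lost tissue does. Wetting markedly reduces their peaks in spiked tea, and you could miss your lowest positives.

Leave the water out initially. Add labelled standards and 20 mL of acetonitrile to 2.5 g, vortex for a minute and shake for 30 minutes. Add 1.6 g of salts, vortex, centrifuge, then clean and concentrate the extract. The evidence is thin, so compare raw spike recoveries with and without water, and hydrate only if yours favour it.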